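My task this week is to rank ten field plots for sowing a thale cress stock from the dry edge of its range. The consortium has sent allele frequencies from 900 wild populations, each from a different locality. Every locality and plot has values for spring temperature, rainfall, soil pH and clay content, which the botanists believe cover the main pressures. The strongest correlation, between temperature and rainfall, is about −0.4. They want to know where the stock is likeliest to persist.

Will a joint fit give me trustworthy coefficients? With a few dozen populations, correlated predictors can make them so noisy that I would fit each variable separately and stack the effects. But I have 900 populations, ample for separating four modestly correlated variables. Separate fits would introduce double-counting for little gain.

I'll fit the usual single latent factor mixed model to all four standardized variables and take its effect matrix B. Then I'll rank plots by geometric offset, dᵀBᵀBd/L, lowest first, with d the scaled source-to-plot differences and L the SNP count.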